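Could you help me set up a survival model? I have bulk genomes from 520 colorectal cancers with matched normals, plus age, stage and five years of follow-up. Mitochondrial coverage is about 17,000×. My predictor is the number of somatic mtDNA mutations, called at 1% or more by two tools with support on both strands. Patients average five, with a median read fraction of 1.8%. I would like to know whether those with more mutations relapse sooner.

Settle the predictor before fitting anything. Half your calls lie between 1% and 1.8%, where systematic errors can outnumber real mutations. Extra depth does not remove those errors, both tools see the same reads, and an artifact can occur on both strands while clearing 1% only in the tumor. False counts could dilute a real association, or create one if they track a batch whose patients fared differently.

1. Recount using calls shared by both tools, above 5% in the tumor and below 1% in the normal, with at least two reads per strand. Omit positions 513–525 and 3105–3109. This is your default predictor.

2. Display those calls by strand and trinucleotide context. Expect mostly heavy-strand C>T and light-strand T>C. Give the control region its own panel, since the bias flips there.

3. Without looking at outcomes, make the same display for 1–2%, 2–3% and 3–5%, pooling patients. Look for eroding strand bias and extra transversions, above all T>G. A screen for oxidative C>A alone would miss this.

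4. With p as the T>G fraction in a bin and r as that above 5%, calculate (p − r)/(1 − r). This is a rough floor on the bin's artifact share, assuming real mutations have the same spectrum throughout. It cannot tell you which patient's calls are false.

5. Lock the threshold at 5% unless each bin you would add looks like the high-level calls. Never choose it by which cutoff best separates survival curves.

6. Fit a Cox model for time to relapse using the resulting count, age and stage. Check proportional hazards and sensitivity to sequencing batch.

Report the hazard ratio per mutation above the stated threshold, with its confidence interval. Describe lower calls with abnormal spectra as unresolved. Asking whether those predict relapse would first require validating a subset with independent, error-corrected libraries.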